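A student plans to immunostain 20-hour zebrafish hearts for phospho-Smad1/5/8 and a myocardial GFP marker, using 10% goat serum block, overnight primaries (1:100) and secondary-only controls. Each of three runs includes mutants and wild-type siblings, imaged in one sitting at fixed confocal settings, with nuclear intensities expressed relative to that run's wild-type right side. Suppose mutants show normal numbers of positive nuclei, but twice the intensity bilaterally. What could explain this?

The number of positive nuclei reports how many cells respond detectably to Bmp, whereas nuclear intensity reports how much phosphorylated Smad each contains. The two can change independently, provided the intensity difference is real.

Staining and imaging can easily vary twofold between days. To produce this result, however, that variation would have to track genotype. Each run contains mutants and wild-type siblings, imaged together at fixed settings and normalised to that run's wild-type right side, so a stronger antibody batch or brighter laser cancels out. Tube-to-tube differences are unlikely to favour mutants twofold across three runs.

A second possibility is that mutant hearts lie at a different depth or admit antibody more readily. At 20 hours the myocardium is a thin sheet, and a uniform doubling would require a substantial change in the overlying tissue. That should be evident in the stacks and would probably brighten the myocardial GFP too. Nothing described suggests it.

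The likeliest explanation is that mutants have increased Bmp pathway activity per responding cell on both sides of the heart, without recruiting more cells. The normal gene product would therefore restrain signal strength, directly or indirectly. Its loss could increase available ligand, reduce an antagonist or inhibitory Smad, enhance receptor activity, or slow Smad dephosphorylation or turnover. The staining does not distinguish among these mechanisms, and twice the fluorescence need not mean twice the transcriptional output. If both sides double, any existing left–right ratio is preserved.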